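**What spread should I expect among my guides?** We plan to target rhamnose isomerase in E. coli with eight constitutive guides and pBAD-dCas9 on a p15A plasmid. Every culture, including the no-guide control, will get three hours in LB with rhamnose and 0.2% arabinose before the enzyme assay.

**Best answer:** Your control receives an additive that could lower the very thing you're measuring. Whenever a reference shares the treatment's effect, the difference shrinks. In worm feeding experiments, mirror-image glucose looks inert but can reproduce the response to ordinary glucose, concealing it.

Here arabinose may turn down rhamnose utilization in every tube, so I suspect your guides will bunch together and look mediocre.

That happens with another carbon-utilization gene, gusA, which 0.2% arabinose suppresses, probably by catabolite repression. Yet uninduced pBAD can leak enough dCas9 to knock gusA down about 100-fold. Your gene needs its own pilot, so start without arabinose. Check that rhamnose strongly induces the control and that good guides reverse this. Only if all are weak should you add very low doses, keeping those that preserve control activity.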